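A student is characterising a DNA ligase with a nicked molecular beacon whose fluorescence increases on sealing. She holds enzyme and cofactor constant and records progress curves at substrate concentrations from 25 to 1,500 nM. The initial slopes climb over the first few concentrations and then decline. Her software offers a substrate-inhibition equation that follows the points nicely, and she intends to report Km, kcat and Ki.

Fit only the concentrations at which the beacon reports promptly, and withhold Ki until a second readout confirms the decline.

**Question 1. Why is the good fit insufficient, and what would settle the matter?**

A concentrated beacon can brighten late even while the ligase works normally. Early slopes then shrink, and an inhibition equation will describe that artefact with a meaningless Ki. A plain Michaelis–Menten fit to everything should instead underestimate Km and Vmax. She should ligate a fluorescently end-labelled substrate without quencher over the full range, under the same conditions, stop early and resolve it on a urea gel. She must compare fraction ligated multiplied by substrate concentration, because the fraction alone drops with ordinary saturation. Inhibition deserves consideration only if the amount of product drops too.

**Question 2. How should she redesign the plate?**

She should put eight concentrations between about 10 and 225 nM, in triplicate, even if that reaches only twice Km. Cofactor should be saturating and enzyme about 1 nM, reduced if the lowest wells run out quickly. Extra wells at 300, 600 and 1,200 nM reveal where lags or falling rates begin, and her cutoff belongs safely beneath that. Trouble may start around 300 nM, but the evidence is limited and the mechanism untested. Higher wells count if they are free of lag and match the gel.

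**Question 3. How does she obtain the constants, and how firm are they?**

She measures dilution series of nicked and sealed beacon, making the latter with one continuous strand. Dividing each valid initial slope by the sealed calibration slope minus the nicked one gives v. She fits v = Vmax[S]/(Km + [S]) and calculates kcat = Vmax/[E]. Twice Km gives only two-thirds of Vmax, so precision is modest. She should refit without the highest retained concentration, explain every exclusion, and switch to gel time courses if Km lies near or beyond the ceiling.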